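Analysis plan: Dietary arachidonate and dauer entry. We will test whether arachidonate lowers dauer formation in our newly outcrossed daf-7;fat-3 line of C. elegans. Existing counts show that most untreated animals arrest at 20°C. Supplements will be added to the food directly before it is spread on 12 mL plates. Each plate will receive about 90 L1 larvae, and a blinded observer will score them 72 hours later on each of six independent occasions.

The primary comparison will be methyl arachidonate against vehicle. We specify the ester because free arachidonic acid, supplied this way, can miss a real rescue. Its sodium salt may share that weakness and will not be substituted.

Each treated lawn will contain 6 µL of 100 mM ester in ethanol, giving 50 µM relative to the agar volume. Vehicle lawns will contain 6 µL of ethanol. Cholesterol will remain at 13 µM, since a large excess partly rescues on its own. The positive control will be 90 nM Δ7-dafachronic acid.

We will calculate the ester-minus-vehicle difference in dauer fraction for each occasion and report the mean with its 95% confidence interval. Because evidence on chemical form is limited in dose and genetic background, a secondary arm will receive 50 µM free acid. Failure in that arm alone will not count against arachidonate.

A negative ester result will be interpreted only if the positive control works and washed worms contain the lipid or its products. A positive result will implicate arachidonate or a metabolite.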